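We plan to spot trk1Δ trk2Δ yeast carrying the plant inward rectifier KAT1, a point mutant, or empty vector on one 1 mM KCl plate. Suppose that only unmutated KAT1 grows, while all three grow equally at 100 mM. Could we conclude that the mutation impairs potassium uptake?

**Best answer:** A negative at one conventional setting can mislead when the subject needs a stronger push. Beta CaMKII clusters, probably smaller or less dense than alpha ones, mostly escape the spin that collects alpha.

The equivalent here would be a parent channel too weak to rescue. Full-length hERG can fail at 1 mM and need 5–10 mM, just below the host's own threshold, although results vary and hERG users should check locally.

KAT1, however, opens at the negative voltages that yeast maintains, and is well known to rescue on low potassium. Its growth on your plate would confirm that the selection suits it. So yes, you could report impaired uptake relative to the parent, using 1 mM as planned.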